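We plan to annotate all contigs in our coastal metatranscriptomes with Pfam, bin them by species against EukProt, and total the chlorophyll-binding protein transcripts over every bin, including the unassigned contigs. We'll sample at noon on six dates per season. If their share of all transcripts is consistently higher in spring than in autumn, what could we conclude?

Relying on one database gives me pause, since replicates cannot test a choice common to them all. Matches between neural network layers and brain regions, for instance, can hold across listeners but shift under another metric. With protists, changing the binning database can reverse a species' predicted trophic mode, probably by changing which transcripts reach its bin.

Your bins may well be affected too. But that matters only if the answer depends on where a transcript lands, and you add everything together, leftovers included. Moving contigs between bins cannot alter that sum.

Go ahead with EukProt and compare seasons using dates as replicates. You could conclude that these transcripts form a larger share of community expression in your spring samples.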